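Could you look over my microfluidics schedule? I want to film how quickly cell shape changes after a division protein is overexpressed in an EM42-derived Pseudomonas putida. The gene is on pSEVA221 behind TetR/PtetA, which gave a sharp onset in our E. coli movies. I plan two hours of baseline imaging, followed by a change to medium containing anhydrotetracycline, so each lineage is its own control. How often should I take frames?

Settle whether there will be an onset before setting the frame rate. In this host, your cassette may run almost fully without inducer, low copy number notwithstanding. The likely induction is about 1-fold, so your baseline could show cells that have overexpressed the protein for generations. An unchanged shape would then be misread as no effect.

Make a GFP version of the same plasmid. Image it in both species, with empty-vector controls, in channels receiving either plain medium or 0.5 µM anhydrotetracycline. Keep exposure fixed and measure at zero, one and two hours. Calculate (induced − empty)/(uninduced − empty) from median cell intensities.

Equally bright distributions and a ratio near one mean you need a different or retuned regulator, since your question depends on timing. If the distributions separate, use the fluorescence rise to choose your frame interval.

This behaviour has little independent support, and Tet results in P. putida are mixed. Some cassettes with the very same name do switch, which is why yours needs this pilot.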